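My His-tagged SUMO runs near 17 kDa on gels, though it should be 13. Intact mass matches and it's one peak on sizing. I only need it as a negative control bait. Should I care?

No, go ahead and use it. SUMO is well known for running several kDa above its true size on SDS gels, probably because of its charged, flexible N-terminal region, and a His tag can add to the shift. The correct intact mass and single sizing peak are much better evidence than gel mobility.

Use the true 13 kDa mass to calculate concentration, and match your real bait in moles, on the same volume of resin. Run one lane of SUMO alone so you can recognize its band in the eluates. If your prey also runs near 17 kDa, detect it by blot so that SUMO can't hide background binding.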